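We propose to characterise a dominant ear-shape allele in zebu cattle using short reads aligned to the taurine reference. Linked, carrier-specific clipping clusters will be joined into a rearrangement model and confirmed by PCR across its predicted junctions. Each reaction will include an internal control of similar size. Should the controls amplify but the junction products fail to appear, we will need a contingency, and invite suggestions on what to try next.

Poor DNA or inhibition would be the usual suspect, but successful internal controls would make either unlikely. I would look further back, at the step where alignment positions become a physical model, although the reference may be missing parts of the sampled genome. Fragments of those missing parts can align over a few dozen bases to a repeat in an unrelated place. Because the match has a fixed end and the fragments occur only in carriers, a convincing cluster forms on an unaltered chromosome segment.

Here, zebu sequence absent from the taurine assembly could generate clusters both where it resides and at a distant repeat. Joining them would predict junctions that no animal possesses. Further primer redesign would waste months, and repeated failure might persuade you to abandon a correctly mapped locus.

The contingency should drop the assumption that each cluster is a breakpoint. Return to all the clusters in the associated interval and check whether they share a repeat, or have clipped tails that are absent from the reference. Then test each site on its own, with primers in its two cleanly aligned flanks, long-range PCR and long-read sequencing. Compare homozygous carriers with noncarriers, and allow extension time for products many kilobases longer than expected. Put the recovered allele into the reference and remap the cohort. Remaining clusters would point to faulty assembly or an additional variant, so accept the new model as complete only if it removes them all.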